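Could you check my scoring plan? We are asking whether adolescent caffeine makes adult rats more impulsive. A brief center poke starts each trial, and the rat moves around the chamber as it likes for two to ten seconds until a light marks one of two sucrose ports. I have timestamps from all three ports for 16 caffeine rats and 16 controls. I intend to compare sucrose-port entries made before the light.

Your rats are free to move during the delay, so early sucrose-port entries are the right measure. When a task requires a sustained hold, that count misses responses that begin with a withdrawal and end with a quick return. Here, leaving the center is permitted and does not mark a canceled response.

Go ahead as planned. Divide each rat's early entries by its number of trials, excluding any correction trials. Compare groups at short and long delays, choosing the split beforehand and accounting for repeated measures. Report the outcome as premature responding.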